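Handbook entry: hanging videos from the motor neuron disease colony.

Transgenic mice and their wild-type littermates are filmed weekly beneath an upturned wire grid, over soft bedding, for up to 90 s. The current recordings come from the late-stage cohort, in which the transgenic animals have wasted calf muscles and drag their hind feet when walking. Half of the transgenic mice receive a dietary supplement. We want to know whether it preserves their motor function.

The usual scoring treats hindpaws coming off the wire as failure, which can mislead when mice are uncoordinated but strong. Healthy animals sometimes hang by their forelimbs while ataxic ones keep their hindpaws attached, so the healthy group collects more supposed errors. This cohort, however, has wasted muscles and dragging feet. Its dangling reflects weakness, so score it as usual.

1. Code the videos, because knowing the diet could sway borderline calls.
2. Use latency to fall as the main outcome, because it reflects how long a weakened mouse can support itself.
3. Report how many animals reach 90 s, because the cutoff hides differences among them.
4. Record loss of hindpaw grip in transgenic mice as a supporting sign of impairment. Divide counts by hanging time, since early falls leave less opportunity for events.
5. Compare supplemented with unsupplemented transgenic mice at matching ages, because the disease progresses. Longer hanging supports preserved function.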